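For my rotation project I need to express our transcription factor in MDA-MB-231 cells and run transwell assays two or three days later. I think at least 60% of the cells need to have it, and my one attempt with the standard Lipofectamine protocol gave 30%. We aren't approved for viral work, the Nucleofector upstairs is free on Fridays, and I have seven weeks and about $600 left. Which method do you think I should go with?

I'd use the Nucleofector. MDA-MB-231 cells are awkward to lipofect, and nucleofection has a much better chance of reaching 60%. A Friday transfection also lets you run transwells on Monday, at 72 hours.

Check which model it is before ordering, because the kits differ. The usual starting point is Kit V with program X-013 on the II/2b, or SE solution with CH-125 on the 4D, but confirm this against Lonza's protocol. A small kit may take most of your budget, so ask upstairs whether you can buy a few reactions for a pilot.

While you arrange that, try one 24-well plate of Lipofectamine with 0.5, 0.25, 0.1 and 0.05 µg plasmid per well, keeping the lipid volume fixed and adding no carrier DNA. In cells that react strongly to foreign DNA, less plasmid can give more positive cells, probably by provoking less antiviral defense. It may not help in your line, but if you reach 60% with enough of your factor per cell, you can skip the kit.

For nucleofection, use about a million actively growing cells and 2 µg of concentrated, endotoxin-free plasmid per 100 µL cuvette. Spin the cells gently, keep their time in the solution under 15 minutes, and add warm medium promptly after the pulse. Grow twice as many as you think you need, since some will die.

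On the first Friday, compare the kit's GFP control with 2 and 4 µg of your construct. Measure viability and the percentage expressing your factor on Monday, by staining or its tag, because the small GFP plasmid will flatter your efficiency. Allowing a week for delivery and two for optimization leaves three for replicates and one spare. For the transwells, seed equal numbers of live cells and compare against nucleofected empty vector, since the pulse itself can affect migration. Plate some in ordinary wells too, so you can tell altered growth from altered migration.

If you fall short, cotransfect GFP and sort the day before the assay, provided sorting is affordable. If the kit is too expensive, use Lipofectamine with a GFP marker and count only green cells, comparing their share of the migrated population with their share of the input. That works even at 30%, as long as your factor acts within the cells that express it.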